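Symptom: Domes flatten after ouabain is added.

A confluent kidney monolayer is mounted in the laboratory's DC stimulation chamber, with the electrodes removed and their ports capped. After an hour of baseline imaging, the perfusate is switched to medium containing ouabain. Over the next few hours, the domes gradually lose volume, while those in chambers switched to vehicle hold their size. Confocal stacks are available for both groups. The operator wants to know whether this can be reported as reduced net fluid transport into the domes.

The electrodes are out, so no field is being applied to this monolayer. Shrinking domes become misleading when a DC field drives collective migration of the surrounding sheet. That movement probably breaks the seal at the rim, and it can turn inflation into deflation. In such experiments, migration has to be stalled with a titrated PI3K inhibitor before volume is interpreted. Here the chamber is simply a perfused dish, and nothing drives electrotaxis. Use the normal comparison with vehicle.

1. Confirm from the run records that both groups had the same solvent concentration, temperature, flow rate and switching time.
2. Choose domes from the baseline frames, keeping those that fit completely inside the imaged region.
3. Segment the space between the cells and the substrate at each time point. Multiply the voxel count by the voxel volume.
4. Divide each dome's volume by its own baseline mean.
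5. Flag visible tears or bubble damage by the same rule in both groups, and list those domes separately. Keep domes that flatten gradually, even if they reach zero.
6. Average the domes in each chamber, and compare ouabain with vehicle at matched times, treating chambers as replicates.

If the loss exceeds any drift in the vehicle group, report that ouabain reduces net fluid accumulation. This is the expected consequence of inhibiting the sodium-potassium pump. A dome holds its size when inward transport balances passive leakage, and it drains when pumping weakens.

Describe the result as a net change, because volume does not separate pumping from leakage. If that distinction matters, measure barrier permeability in parallel cultures. The existing images answer the question that was asked, and there is no reason to repeat the experiment with a migration inhibitor.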